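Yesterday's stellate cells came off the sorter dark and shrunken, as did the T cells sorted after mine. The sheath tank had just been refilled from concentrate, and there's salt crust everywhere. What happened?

Your sheath was almost certainly too salty, because the concentrate went in neat or underdiluted. Sorted droplets are mostly sheath, so the cells landed in brine and lost water. That explains the shrinkage in both cell types and the crust, although even normal sheath leaves some salt where it dries.

Pause sorting and save some fluid from both the tank and the stream. Compare their conductivity or osmolality with bottled 1x PBS, which should read about 15 to 16 mS/cm and 280 to 300 mOsm/kg. Without a meter, put spare cells in each for ten minutes and look for shrinkage.

If the stream reads high, do the following:

1. Empty and rinse the tank, then refill with ready-made 1x sheath or a measured, thoroughly mixed dilution. For 10x stock, that is one part to nine parts water.
2. Replace or thoroughly flush the sheath filter, which holds a lot of old fluid. Purge the air and run until the stream matches your PBS.
3. With the plate voltage off, clean the deflection plates and sort chamber with distilled water and dry them completely, since salt causes arcing. Sonicate the nozzle if the manufacturer allows it.
4. Rerun QC and set the drop delay again.
5. Sort some spare cells into medium and compare their appearance and viability with unsorted cells after an hour.

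If only the tank reads normal, suspect poor mixing, as dense concentrate sinks to where the pickup draws. If both read normal, check the pH and ask whether the concentrate contained preservative or the tank held leftover bleach or ethanol. The same flush and fresh preservative-free PBS will fix those too.

I would repeat yesterday's sort, because even the survivors will have altered gene expression and behaviour. Tell everyone who has sorted since the refill, including the T cell owner. A conductivity check at each refill will catch this next time.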